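A mutation called F363A stops influenza polymerase gripping RNA caps and speeds its movement through the nucleus. Yet another mutant unable to grip caps moves normally. F363A also loses contact with a host enzyme, which probably explains part of its speed.

Replacing all the aromatic residues in the protein TDP43's disordered segments prevents droplet formation and impairs RNA splicing. A narrower replacement prevents droplets while largely sparing splicing. In both cases, the alteration carries an unplanned defect that could make the planned one look important.

**Exercise**

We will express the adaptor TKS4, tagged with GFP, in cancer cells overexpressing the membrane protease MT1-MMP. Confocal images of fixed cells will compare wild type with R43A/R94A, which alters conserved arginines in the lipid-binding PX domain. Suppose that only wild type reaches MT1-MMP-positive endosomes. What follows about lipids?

**Solution**

Nothing here measures what the mutant can still do, and activities housed together are easily broken together. Lipid binding corresponds to cap binding, and a protein contact could correspond to the lost host enzyme. If so, we would overrate lipids.

This happens in the related TKS5. There, R42A removes detectable lipid binding while largely preserving MT1-MMP association and recruitment, and R93A does the reverse. TKS4's single mutants follow the same localisation pattern, but their binding needs its own test. Assay R43A and R94A separately for lipid binding, MT1-MMP co-immunoprecipitation and endosomal intensity at comparable expression. Credit lipids only with the drop seen in a mutant that loses lipid binding and keeps its partner.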